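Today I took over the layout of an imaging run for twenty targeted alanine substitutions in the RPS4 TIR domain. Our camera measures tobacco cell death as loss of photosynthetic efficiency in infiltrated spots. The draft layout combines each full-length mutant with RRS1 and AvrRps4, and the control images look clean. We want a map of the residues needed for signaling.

I need another spot for every mutant, containing only its GFP-tagged TIR fragment, residues 1–250. The overexpressed pair can kill despite a TIR defect, so even perfect imaging could leave important residues off my map. I will compare each format with its own wild type and a GFP control, and blot before collapse. Reproducibly weaker death in either format counts as impairment if protein levels are normal. Fragment-only failures stay on the map, although their importance in whole plants remains uncertain until I test them genetically.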